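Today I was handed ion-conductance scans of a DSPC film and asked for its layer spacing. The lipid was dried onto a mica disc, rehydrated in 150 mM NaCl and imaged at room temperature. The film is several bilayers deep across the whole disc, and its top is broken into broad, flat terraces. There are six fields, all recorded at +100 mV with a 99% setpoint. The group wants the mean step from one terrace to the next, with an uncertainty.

Before measuring, I should ask what lies on each side of a step. An apparent height is the real step plus the change in pipette standoff across it. That change matters when the two surfaces carry different charge, as with a lipid patch on bare mica. It can then reach several nanometres, and averaging opposite biases will not remove it, because standoff falls away from a maximum near zero charge in both directions.

Here the film covers the whole disc and is several layers deep. Every step runs from DSPC to DSPC in the same solution. The pipette hovers equally far above both terraces, so the standoffs cancel. The +100 mV scans are enough, and I have no reason to request another bias or run a simulation.

I will level each image on one flat terrace, plot the height histogram and take the separations of neighbouring peaks, counting any double-height steps as two layers. Then I will report the mean spacing and its standard deviation across the six fields.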